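**Expression and arrival**

Passage between cellular compartments depends on the cargo, the machinery and the state of the cell. Evidence of synthesis therefore says little about final position.

The RNA-cutting protein Cas13 illustrates this. It needs a guide RNA beside it, but guides transcribed from a U6 promoter are largely retained in the nucleus. Activity in the cytoplasm suffers until they are supplied in an exportable form.

A fluorescent NADPH reporter shows the same pattern, though its mechanism is unknown. With identical targeting peptides, a version with a short internal linker accumulates in mitochondria, whereas a longer version does not.

**Worked case**

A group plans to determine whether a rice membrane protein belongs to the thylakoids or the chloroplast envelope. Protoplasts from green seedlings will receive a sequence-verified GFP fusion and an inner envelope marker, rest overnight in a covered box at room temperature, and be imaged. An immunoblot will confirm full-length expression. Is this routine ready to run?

The blot establishes only that the cargo exists. Just as the guide may remain nuclear and the reporter cytosolic, this fusion may remain stromal, and the group could wrongly exclude the thylakoids.

The plan needs one addition, which involves the box rather than the DNA. Darkness lets Arabidopsis SCY1 enter chloroplasts but stalls its thylakoid delivery, probably by weakening the proton motive force. Whether the rice protein shares this dependence must be tested. Incubate half the cells under growth lights for 12 hours during the seedlings' day, and half covered at the same temperature. Run a stromal control in both conditions, and compare about 16 cells from each. If only the fusion moves onto chlorophyll in light, base the assignment on illuminated cells.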